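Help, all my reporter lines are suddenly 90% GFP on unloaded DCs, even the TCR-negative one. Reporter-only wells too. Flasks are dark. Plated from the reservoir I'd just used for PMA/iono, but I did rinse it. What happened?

It's almost certainly PMA/ionomycin carryover from the reservoir. Both are hydrophobic and cling to plastic through a rinse, and PMA works at tiny concentrations. They bypass the TCR, which explains the TCR-negative line, while the bright reporter-only wells and dark flasks point to plating rather than the DCs or your stocks.

- Discard this plate, since washing won't undo the activation and GFP lingers for days.
- Throw out the reservoir and any medium or cell suspension that touched it or shared its tips, including leftover DCs.
- Replate from the dark flasks with fresh medium, a new reservoir and new tips.

To confirm alongside the repeat, plate the TCR-negative line alone, both directly from the flask and through the new reservoir. Both should be dark at your usual readout. If DCs are scarce, run this check overnight first. Should those wells still light up, replace the assay medium, supplements and plates, since a shared bottle may have been contaminated.

Your lines should be fine as long as nothing was poured back into the flasks. Next time, add PMA/ionomycin last, from its own tube, with an empty column between those wells and the rest.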